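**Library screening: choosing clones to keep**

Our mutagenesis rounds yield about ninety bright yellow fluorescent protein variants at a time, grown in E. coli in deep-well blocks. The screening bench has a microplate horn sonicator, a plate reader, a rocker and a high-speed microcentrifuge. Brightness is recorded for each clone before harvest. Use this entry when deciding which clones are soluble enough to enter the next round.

The customary screen sonicates the whole plate, spins it and keeps the brightest supernatants. Its weakness is that aggregated variants can be bright too, and ultrasound can disperse them into the liquid. A plate horn carries this risk just as a probe does.

1. Match growth temperature, maturation time and freezing history, since these affect extraction. Grow replicates, with mEGFP as a soluble reference, empty vector for background and ideally a known aggregator.
2. Harvest into preweighed tubes and add 4 µL of B-PER per milligram of wet cells, keeping the detergent dose equal. Vortex gently until uniform, without foaming.
3. Rock for 15 minutes at room temperature. **Do not sonicate.** This matters most, because aggregates must stay large enough to pellet. If viscosity interferes, give every tube nuclease.
4. Set aside some total lysate to check recovery. Spin the rest above 20,000 × g for 10 minutes, using tubes because ordinary plate rotors are too slow.
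5. Remove the supernatant and resuspend the pellet in an equal volume of B-PER, making their signals comparable.
6. Read supernatant (S) and pellet (P), diluting into the linear range and subtracting background. Rank by S/(S + P), which cancels differences in expression and brightness. Confirm that S + P roughly equals the total, and treat gaps within replicate variation as ties.
7. Inspect mEGFP. If it extracts poorly, repeat with a freeze-thaw cycle for all clones, since unbroken cells mimic aggregates.
8. Compare fractions by SDS-PAGE, because misfolded protein may be dark.
9. Lyse a few split cultures both ways, since the evidence is informal and other labs report mixed results. If mEGFP extracts fully in both, distrust clones that need ultrasound. Revalidate for other detergents, hosts or protein families.
10. Examine finalists by size-exclusion chromatography, ideally with light scattering, then by the organized smooth endoplasmic reticulum assay and test fusions in mammalian cells. Extractable protein is not necessarily monomeric.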